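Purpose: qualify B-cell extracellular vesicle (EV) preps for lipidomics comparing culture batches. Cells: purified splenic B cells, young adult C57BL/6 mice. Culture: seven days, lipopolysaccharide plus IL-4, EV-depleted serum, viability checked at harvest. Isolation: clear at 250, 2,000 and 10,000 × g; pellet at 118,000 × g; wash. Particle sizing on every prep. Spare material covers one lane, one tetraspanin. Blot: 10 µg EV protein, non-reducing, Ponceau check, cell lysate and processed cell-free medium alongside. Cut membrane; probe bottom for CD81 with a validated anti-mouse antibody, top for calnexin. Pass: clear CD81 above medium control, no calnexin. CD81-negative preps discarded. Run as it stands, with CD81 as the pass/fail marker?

I'm discarding preps on one marker, so I need to know that good EVs from these particular cells should carry it. Tetraspanins vary with cell type and species, and a choice borrowed from human cell lines could fail in primary mouse cells. CD9, for instance, is uneven across mouse B-cell subsets. CD81, though, is part of the CD19 coreceptor complex, is broadly expressed on mouse B cells and sorts into EVs. Seven days with LPS and IL-4 will push some cells towards plasmablasts and could shift its abundance, but I wouldn't expect it to disappear from a mixed activated culture. I'm also asking only for a clear band, not equal intensity between batches.

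Next is detection. The antibody is validated for mouse, and non-reducing conditions preserve the disulphide-dependent epitopes that many CD81 antibodies need. Ten micrograms should be ample. Secreted immunoglobulin or serum protein could take up some of that load, but a prep so dominated by them that CD81 vanishes would be doubtful for lipidomics anyway. Ponceau and the lysate help me distinguish a failed blot from a failed prep. CD81 runs at roughly 22–26 kDa and calnexin near 90 kDa, so cutting between them is straightforward.

Could a bad prep pass? Residual serum EVs might contribute signal, but the processed medium tests that directly. Cell death by day seven could add membrane debris, which is addressed by harvest viability, the clearing spins and calnexin, with sizing as a further check. These don't prove lipid purity, but I'm using the blot to establish EV enrichment without detectable ER contamination, and a different tetraspanin wouldn't do that any better.

I see no reason to change the marker or spend scarce material on another lane. I'll run it as it stands, with CD81 as the pass/fail marker and calnexin required to be absent.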